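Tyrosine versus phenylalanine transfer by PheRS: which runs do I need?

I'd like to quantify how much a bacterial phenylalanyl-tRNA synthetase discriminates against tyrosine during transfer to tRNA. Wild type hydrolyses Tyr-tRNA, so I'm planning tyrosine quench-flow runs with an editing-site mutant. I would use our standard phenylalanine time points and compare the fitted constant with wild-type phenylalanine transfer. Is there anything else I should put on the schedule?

Add phenylalanine transfer by the mutant, and make that your reference. As planned, a lower tyrosine rate could come from either the amino acid or the mutation.

There is a precedent in isoleucyl-tRNA synthetases. Changing the conserved editing-domain aspartate to alanine makes some of them three to four times slower at steady-state isoleucine charging. For one eukaryote-like bacterial enzyme at least, single-turnover transfer falls by a similar factor. That mutant transfers isoleucine and valine about equally fast, so comparing its valine rate with wild-type isoleucine suggests a preference that the mutant doesn't have.

PheRS has an unrelated editing domain, and your mutant may transfer normally. Here is how to find out.

1. Preform phenylalanyl adenylate on wild type and mutant, with ATP and inorganic pyrophosphatase under your established PheRS conditions.

2. Mix each with limiting labelled tRNA from the same stock, in the same session. Fit the quenched samples to y = A(1 − exp(−kt)), where A is the final product level.

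3. Try twice as much mutant. If k goes up, continue adding enzyme until it no longer does.

4. If the constants agree, your standard times are fine for the mutant. If it is slower even at saturation, extend them. I'd start by stretching them in proportion to the slowdown and seeing whether the curve flattens.

5. Run tyrosine with saturating mutant, confirming that more tyrosine doesn't change the curve and adding late points as needed.

6. Divide the mutant's phenylalanine constant by its tyrosine constant. This measures the mutant's transfer specificity, from which you infer the wild type's.

Don't substitute a steady-state control. Turnover can be limited by another step and depends on how much protein is active. Good net tyrosine charging relative to wild type proves little either, since wild type removes that product.

Put the paired phenylalanine runs first on your schedule, and choose the tyrosine times from them.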